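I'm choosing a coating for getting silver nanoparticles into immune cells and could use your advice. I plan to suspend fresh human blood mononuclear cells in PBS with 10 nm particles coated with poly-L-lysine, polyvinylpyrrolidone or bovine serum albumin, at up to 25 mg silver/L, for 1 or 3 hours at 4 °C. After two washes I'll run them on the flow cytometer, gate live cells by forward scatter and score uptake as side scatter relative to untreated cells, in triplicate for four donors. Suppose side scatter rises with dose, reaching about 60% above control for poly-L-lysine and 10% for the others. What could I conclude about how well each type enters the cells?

Let's start with what the detector sees. Side scatter is light deflected by anything travelling with the cell, and silver scatters whether it sits in an endosome or on the outer membrane. Single 10 nm particles scatter very weakly, so much of our signal probably comes from clusters.

Now let's ask where that silver can be. We incubate at 4 °C, where endocytosis and phagocytosis essentially stop, while adsorption continues. Positively charged poly-L-lysine sticks to the negatively charged cell surface through many contacts, and two washes won't reliably remove it. Polyvinylpyrrolidone and albumin coatings are much less sticky. For entry to explain the result, a large share of the particles would have to cross cold membranes directly, which is unlikely in intact cells.

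We also have PBS, whose salt and phosphate can aggregate the particles to different degrees depending on the coating. Clumps scatter much more per unit of silver, so 60% versus 10% needn't even mean six times as much bound material. Poly-L-lysine can damage membranes too, and forward scatter alone won't exclude all the injured cells.

So what would we see if nothing entered at all? We would see a dose-dependent rise, large for poly-L-lysine and small for the others, which is exactly our supposed result.

We can conclude that poly-L-lysine particles probably associate more with cold cells, mostly on the surface, but we can't rank entry. To choose a coating, we should incubate at 37 °C in the medium we intend to use, keeping 4 °C as the binding control. We should add a viability dye and gate monocytes and lymphocytes separately, since their uptake differs greatly. Then we can remove surface silver with a brief ferricyanide and thiosulfate etch, checked on the cold samples, and measure what remains by ICP-MS, or confirm its location by electron microscopy.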